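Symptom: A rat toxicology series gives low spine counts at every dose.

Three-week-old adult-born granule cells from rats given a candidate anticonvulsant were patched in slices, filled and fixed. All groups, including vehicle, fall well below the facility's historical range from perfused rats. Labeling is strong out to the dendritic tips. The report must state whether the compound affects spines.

The historical cells were never sliced alive or patched. That handling can lower counts on young mouse granule cells by almost half despite strong labeling, so do not expect the gains described in CA1 slices. Divide each dose group's mean by the filled vehicle mean and report those ratios, since the reduction appears roughly proportional across groups. Leave historical densities out of the test. Evidence is limited even in mice, so measure the rat offset by dividing filled by perfused vehicle density, matching cell age and dendritic layer.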